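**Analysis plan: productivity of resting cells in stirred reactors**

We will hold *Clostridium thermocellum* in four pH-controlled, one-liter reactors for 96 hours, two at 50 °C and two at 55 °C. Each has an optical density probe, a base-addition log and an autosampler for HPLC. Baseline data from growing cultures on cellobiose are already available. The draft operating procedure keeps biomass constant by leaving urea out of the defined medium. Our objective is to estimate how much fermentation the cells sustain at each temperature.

The draft requires four days of activity without a nitrogen supply. Nitrogen-starved cells stall after roughly one day, perhaps because glycolytic enzymes require ammonium, and pH control does not replace that nutrient. The temperature comparison would largely reflect starvation.

**Medium.** We will restore urea and impose sulfur limitation by removing sodium sulfate, exchanging other bulk sulfates for chlorides, and reducing cysteine from 0.1 to 0.01 g/L. Washed cells will enter carefully deoxygenated reactors at an OD600 of 0.6 to 0.7.

**Eligible data.** Analysis will begin when density plateaus, after approximately one doubling. Substantially more growth will prompt a search for sulfur carryover.

**Calculations.** Fermented cellobiose will equal moles consumed less half the moles of glucose released. It will be the denominator for ethanol, acetate and lactate yields. Rates per unit biomass will be reported for successive 12-hour windows, because an overall average would hide the faster decline expected at 55 °C.

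**Checks.** These concentrations are not established optima. A pilot with complete-medium and sugar-free controls will check that sugar remains and fermentation persists past 24 hours.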